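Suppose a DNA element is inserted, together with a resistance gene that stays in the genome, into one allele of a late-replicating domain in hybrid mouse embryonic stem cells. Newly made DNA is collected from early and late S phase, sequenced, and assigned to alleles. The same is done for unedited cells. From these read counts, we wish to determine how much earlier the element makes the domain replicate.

An allele's timing reflects everything inserted into it. Write T = log2(early/late) for each 50-kb bin, and let d be T on the targeted allele minus T on its homolog.

In parental cells, d = h, the natural difference between homologs. After editing, d = h + E + M + I, where E is the element's effect, M is the marker's, and I is their interaction. Hence:

d(edited) − d(parental) = E + M + I.

The obvious subtraction therefore isolates E only if construction makes the other terms negligible.

M depends heavily on the promoter. Mouse PGK can make it positive even with a short hygromycin-TK transcript. Human PGK usually leaves it undetectable, unless it drives a long transcript. It follows that we should use sequence-confirmed human PGK in a short, terminated unit that points into no long gene.

No universally safe length or expression level is known, so measure M in a replicated, same-site marker-only line, and redesign if it exceeds noise. Finally, sequence nascent RNA by allele. If the element increases transcription, I may matter, and the marker must be excised to isolate E.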